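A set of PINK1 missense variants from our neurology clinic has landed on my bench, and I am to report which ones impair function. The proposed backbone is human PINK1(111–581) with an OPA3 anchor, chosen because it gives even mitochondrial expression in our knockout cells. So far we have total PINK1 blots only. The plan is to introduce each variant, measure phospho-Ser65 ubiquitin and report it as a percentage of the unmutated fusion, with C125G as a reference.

Phospho-ubiquitin output depends on how PINK1 reaches mitochondria, and a strong total protein band cannot vouch for it. A directly anchored kinase may give no detectable ubiquitin or Parkin phosphorylation, depolarized or not, most likely because it never engages TOM. My denominator could be background, leaving harmless and damaging variants indistinguishable.

So my first decision is to build the variants in full-length PINK1, which takes the TOM route. That also lets me detect variants that weaken TOM association.

Next I will verify that every clone is complete and flag changes within 111–135. This predicted helix packs against the C-terminal extension, and any fusion must preserve it from Ile111. C125G sits there and impairs TOM association and activation in cells, although its purified insect equivalent stays active. An assay with that enzyme would be no substitute.

I will express the panel at controlled levels in knockout cells alongside wild type and D384A. Because other labs report mixed results, including Parkin recruitment by anchored PINK1, and the negative evidence is limited, I will also test the proposed backbone beside HSP60 presequence–PINK1(111–581). Any anchored signal will call for an expression titration with both recruitment and phosphorylation readouts.

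Treatments will be vehicle and 10 µM CCCP, starting with three hours. I need OPA1 cleavage as confirmation of depolarization and basal PINK1 processing as evidence of import. Mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin each get their own measurement, divided by a mitochondrial loading control and scaled to depolarized full-length wild type.

Provided the controls pass, I can then write the report. Variants that accumulate and autophosphorylate normally but make no phospho-ubiquitin are likely substrate recognition defects. Those with less protein and neither phosphosignal are likely catalytic or interface defects. For these I will run blue native PAGE, where losing more of the roughly 700 kDa PINK1–TOM complex than D384A favors the interface. Plentiful, uncleaved, silent anchored protein would tell me nothing about a patient's variant.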